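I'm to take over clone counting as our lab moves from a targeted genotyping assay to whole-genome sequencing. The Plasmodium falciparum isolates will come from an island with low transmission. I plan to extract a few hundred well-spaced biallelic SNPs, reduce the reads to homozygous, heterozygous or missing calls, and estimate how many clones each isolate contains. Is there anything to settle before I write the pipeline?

The instrument changes, but I'll still be feeding calls to THE REAL McCOIL's categorical method, which still needs a ceiling. I shouldn't type 20 for maxCOI just to be safe. Combined with the default initial value of 15, that ceiling lets some single-clone samples with no heterozygous sites come out in the teens in simulated low-transmission falciparum populations. A ceiling at the true maximum does better.

The effect is known from simulated SNP data, including panels of about 100 markers. I can't infer from that how often it would affect our sequenced isolates, so the pipeline needs a check built in.

First I'll set a ceiling that fits the island. I'll try the greatest clone number in earlier independent reports from there, which is a starting choice without demonstrated benefit. The initial value goes within that range, and both get printed in the output.

Each isolate's heterozygous count will appear beside its estimate. Zero should pair with roughly 1. Wherever it pairs with much more, even at the new ceiling, my pipeline will write "likely artifact".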